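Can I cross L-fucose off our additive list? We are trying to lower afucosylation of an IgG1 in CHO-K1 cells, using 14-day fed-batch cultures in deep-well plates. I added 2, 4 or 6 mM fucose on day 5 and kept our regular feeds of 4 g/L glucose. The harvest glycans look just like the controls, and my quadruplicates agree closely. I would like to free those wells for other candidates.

Spiking a little sugar onto a full glucose feed is the standard screen, but it can miss useful precursors, possibly because they remain scarce relative to glucose. Good replicates cannot reveal that.

Retest with fucose replacing 8, 17, 33 and 67% of the glucose by mass, at every sugar feed from day 4. For a fraction f, give 4 × f g/L fucose and 4 × (1 − f) g/L glucose, alongside glucose-only controls. Watch viability, osmolality and residual glucose. If glucose runs out, lower f, since topping up alters your ratio.

Compare total afucosylated minus high-mannose glycans, and take the smallest fraction that does the job. Heavy replacement can cost roughly a fifth of your titer.

This has not worked for everyone, and the benefit might come from dose or timing instead of ratio. Check by giving extra wells the same fucose on the same days with glucose uncut. Confirm any hit in pH-controlled reactors with your production line. For now, log fucose as "inactive as a day 5 bolus."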